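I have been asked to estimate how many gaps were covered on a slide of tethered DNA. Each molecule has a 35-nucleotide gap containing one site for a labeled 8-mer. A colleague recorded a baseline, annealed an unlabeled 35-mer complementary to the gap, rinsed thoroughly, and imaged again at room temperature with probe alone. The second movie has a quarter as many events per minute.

Could I be losing events because they became shorter? That can happen when 100–600 nM complementary oligo shares the solution with a short probe, even without a toehold. Reports are mixed, so in that setting I would check dwells against concentration.

Here, though, the free oligo was rinsed away, and the annealed 35-mers stay put. Nothing remains to challenge a probe in an open gap, so ordinary blocking applies. I will use covered fraction = 1 − (event rate after/event rate before) and report about 75%, subject to the routine check for lost molecules.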